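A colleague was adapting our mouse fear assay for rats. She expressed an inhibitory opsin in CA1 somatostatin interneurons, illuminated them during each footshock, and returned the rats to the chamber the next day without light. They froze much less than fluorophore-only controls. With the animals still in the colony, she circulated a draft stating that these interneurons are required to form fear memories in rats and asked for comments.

The draft's conclusion is premature. Silencing during shocks may recruit principal cells that natural cues later struggle to reactivate. The memory could emerge once the interneurons are silenced again.

Retest without shocks in both the training chamber and a distinctly novel one, counterbalancing their order. Record two minutes off, three on, and two off, using the original fibers, wavelength, and power. Both chambers matter because somatostatin silencing can evoke freezing somewhere new, whereas some manipulations may restore it only where training occurred. In future cohorts, also counterbalance these sessions with the laser-off test.

For each rat and chamber, subtract percent freezing in the first off period from that under light, and compare with identically treated fluorophore controls. Add opsin rats shocked without light, which should show no rise.

A reversible, pairing-dependent increase in either chamber means that a fear association formed. Poor recall throughout, with verified silencing, would support impaired formation or consolidation without proving it. The evidence comes from mice and varies among labs, so check whether it holds in these rats.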